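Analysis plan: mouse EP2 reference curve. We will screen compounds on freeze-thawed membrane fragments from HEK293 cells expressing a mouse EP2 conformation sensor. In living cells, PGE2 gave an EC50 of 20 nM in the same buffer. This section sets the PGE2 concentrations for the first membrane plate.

We will plan for an EC50 of 200 to 600 nM, 10 to 30 times the cellular value. Prostanoid receptors often lose affinity when cells are broken, even with unamplified sensors in matched buffer, so a series centred on 20 nM could miss the plateau. Eight half-log points will span 6 nM to 20 µM, solubility permitting, which also covers an unchanged EC50. Because findings differ between laboratories and may not extend to this construct, we will measure the shift against intact cells run alongside, confirming saturation in both before normalizing.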